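Why might a T cell that recognises one of our own proteins seem to ignore it? Immunologists feed the protein to dendritic cells, which display its fragments, and look for a response above that to unfed cells. But unfed cells can already provoke a strong response, probably by displaying their own copy.

Similarly, mice with a mildly overactive immune sensor can have no more of the signal IL-18 in their intestines than normal mice. Gut microbes induce it in both, probably concealing the mutation's contribution. In each case, the baseline seems to contain the very input being tested, so that input looks unimportant.

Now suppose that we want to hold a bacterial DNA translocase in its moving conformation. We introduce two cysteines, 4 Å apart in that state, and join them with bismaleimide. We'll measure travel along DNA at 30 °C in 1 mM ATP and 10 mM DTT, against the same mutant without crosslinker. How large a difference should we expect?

Our uncrosslinked motor corresponds to the unfed cells, and its cysteines to their private supply of protein. The pair may form a disulfide that holds the same shape. We should suspect that the difference will be small, even if locking matters enormously.

Surely the DTT prevents that? No analogy can tell us, but in one helicase such a lock apparently survives 10 mM, with inhibition appearing above about 50 mM. For a translocase, we have to check.

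So plan for a control that behaves as though locked. Titrate fresh DTT from 0 to 150 mM on untreated mutant, crosslinked mutant and wild type. The chemical bridge resists reduction, so a disulfide should show up as shortened travel in the untreated mutant alone. Compare the motors at the lowest concentration where that decline, relative to the crosslinked sample, levels off.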